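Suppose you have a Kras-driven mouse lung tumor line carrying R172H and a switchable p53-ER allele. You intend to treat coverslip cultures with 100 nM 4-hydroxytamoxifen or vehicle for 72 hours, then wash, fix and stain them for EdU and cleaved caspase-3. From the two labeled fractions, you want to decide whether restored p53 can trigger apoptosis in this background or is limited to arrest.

Start with what gets counted. Let A be the attached apoptotic cells, L the other attached cells, and F the floating cells, of which D are apoptotic. A washed coverslip gives A/(A + L), while the whole well gives (A + D)/(A + L + F). A gel retains its cells but also changes their surroundings.

A low coverslip score could therefore mean that dying cells left, or that cells do not die on that surface. Which explanation applies is unresolved. The known pattern in these lines is that p53 slows proliferation on plastic and in Matrigel, while 72-hour apoptosis is detected only in Matrigel. A monolayer negative thus cannot establish arrest alone, and you must measure death in gel too.

Not every lab gets this pattern, so obtain all three fractions at 24, 48 and 72 hours, saving floating cells from medium changes. Subtract the matching vehicle value from each. If the washed rise matches the gel's, keep monolayers. If only the whole-well rise matches, always count floating cells. If both fall short, keep both formats.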